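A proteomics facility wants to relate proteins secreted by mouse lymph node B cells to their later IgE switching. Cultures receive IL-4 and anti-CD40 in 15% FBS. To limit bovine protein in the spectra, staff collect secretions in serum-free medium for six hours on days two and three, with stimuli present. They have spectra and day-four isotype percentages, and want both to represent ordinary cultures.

Add about 100 ng/mL corticosterone during both collections. The reason follows from writing ordinary IgE frequency as C = U + G, where U remains after serum-free collections and G is the share lost when serum glucocorticoids are withdrawn. The facility currently measures only U, and IgG1 barely registers the loss. Steroid restores G without adding protein. If supplemented cultures read S, the restored fraction is (S − U)/(C − U). Measure all three using the same mouse's cells, with matched washes and solvent, and adjust this unoptimized dose until the fraction approaches one.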